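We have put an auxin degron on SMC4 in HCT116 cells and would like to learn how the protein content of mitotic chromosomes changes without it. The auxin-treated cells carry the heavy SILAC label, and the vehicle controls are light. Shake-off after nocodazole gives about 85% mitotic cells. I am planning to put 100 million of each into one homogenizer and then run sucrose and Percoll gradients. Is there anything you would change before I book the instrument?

I would move the mixing to after the gradients. Without condensin, chromosomes may break up during isolation, and you could lose about half of them relative to controls in the same tube. Their proteins would all look depleted. Dividing by H4 may not fix this, perhaps because background proteins do not scale with chromosome recovery.

Keep your current arrest, grow extra treated cells, and purify the conditions separately but identically, pooling about three preparations each. Measure DNA concentration c by PicoGreen, within its linear range and before adding SDS. Combine volume m/c from each pool, with the DNA mass m set by the smaller pool.

Once you see all core histones near one, report log2(R_protein/R_H4), where R is heavy/light for your labels. If they are uneven, recheck the assay and consider real histone loss first.

The evidence comes indirectly from one chicken line, so pilot your DNA yield per mitotic cell. Comparable yields would justify your original plan. Repeat small changes in independent pools, and confirm important ones by imaging intact cells.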